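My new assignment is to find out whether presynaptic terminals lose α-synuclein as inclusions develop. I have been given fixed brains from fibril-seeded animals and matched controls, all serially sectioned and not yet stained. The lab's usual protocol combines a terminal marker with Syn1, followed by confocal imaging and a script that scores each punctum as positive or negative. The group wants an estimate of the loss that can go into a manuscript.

The script can tell me whether Syn1 bound, but I need to know whether protein is there. Those could differ in seeded tissue. Syn1 recognizes residues 91–99, right by the fibril core, so protein that aggregates in place might look just like protein that has left. Filtering out pSer129-positive puncta wouldn't settle it. What matters most is repeating the measurement through a distant epitope.

1. I'll add an antibody outside the core, such as Syn9027 (130–140), and test both on knockout tissue if I can get some.
2. Every animal will contribute two adjacent series, each stained with the marker and one synuclein antibody. That avoids cross-detection of primaries from the same host.
3. I'll verify pathology with pSer129 on a third series, where it can't compete with the C-terminal antibody.
4. I'll segment on the marker alone, measure background-subtracted synuclein in each terminal, and count density in case terminals themselves are disappearing.
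5. Each antibody gets a threshold from its own negative control, held constant across groups.
6. After averaging within animals, I'll calculate each antibody's positive fraction and percent intensity loss, 100 × (1 − seeded mean / control mean).
7. I'll compare positive fractions in controls, where disagreement would suggest unequal sensitivity, and rerun the script over a range of thresholds.

The manuscript should lead with the two intensity estimates. Counts are touchier: one antibody could suggest that most terminals are empty while the other shows that most are merely dimmer. If both signals decline, I can argue for depletion. I'll describe additional loss with just one as possible masking and won't call those terminals empty.

The evidence for masking is slim, and I have no correction factor to apply. Affinity may contribute, and truncation can remove the C-terminal epitope. Any claim about soluble protein would need biochemical fractionation.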